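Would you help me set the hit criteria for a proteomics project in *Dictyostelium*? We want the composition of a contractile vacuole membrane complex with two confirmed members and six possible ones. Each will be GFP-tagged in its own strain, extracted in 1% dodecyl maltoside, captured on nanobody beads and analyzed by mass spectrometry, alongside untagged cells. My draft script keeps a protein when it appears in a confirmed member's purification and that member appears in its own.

Let specific enrichment in either direction pass your script, and pair it with native gels, which separate whole complexes. In antibody pull-downs of the endoplasmic reticulum membrane protein complex from insect-stage *Trypanosoma brucei*, real partners are often recovered from one side only. Should that carry over to your beads, the draft would delete members.

1. Before booking instrument time, blot mildly solubilized membranes from every strain on native gels. Ignore anti-GFP bands present in untagged cells.
2. Use the same extracts of your confirmed members for captures in both directions, because outcomes are mixed across labs. If the complex disintegrates even under gentle conditions, the gels cannot judge membership.
3. For candidates without a band, run a descending detergent series before retagging or demoting them. Human complex IV retains its NDUFA4 subunit at 0.08% dodecyl maltoside or below, but can shed it at higher levels while remaining otherwise assembled.
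4. Require enrichment over the untagged purification, with unrelated membrane proteins staying at background.

Report as members the enriched proteins that reproducibly migrate with the complex.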